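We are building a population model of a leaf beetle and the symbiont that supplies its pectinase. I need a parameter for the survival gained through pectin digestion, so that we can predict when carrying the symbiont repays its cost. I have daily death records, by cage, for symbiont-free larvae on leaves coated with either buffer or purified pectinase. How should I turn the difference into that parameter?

That difference probably overstates your parameter, which would make the symbiont seem worth too high a cost. The coating supplied a meal along with its activity. When larvae cannot get at the protein within leaf cells, a trace of exposed protein can keep some alive.

Your existing records cannot separate these contributions. Run buffer and active pectinase again alongside boiled pectinase and ovalbumin, matching protein masses and wetting agent. Check for activity in the gut and for its absence after boiling. Budget for both added groups to survive at about the midpoint, which means roughly four times as many larvae per group as the full gap would require.

Fit a cage-adjusted Cox model and derive the parameter from predicted survival with active versus boiled enzyme. Ovalbumin versus buffer estimates the feeding effect. If boiled enzyme exceeds ovalbumin, check its purity and inactivation before proceeding.

Meanwhile, run your population model with the full difference, half of it and a quarter. Too little is known across species to borrow a fixed correction.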